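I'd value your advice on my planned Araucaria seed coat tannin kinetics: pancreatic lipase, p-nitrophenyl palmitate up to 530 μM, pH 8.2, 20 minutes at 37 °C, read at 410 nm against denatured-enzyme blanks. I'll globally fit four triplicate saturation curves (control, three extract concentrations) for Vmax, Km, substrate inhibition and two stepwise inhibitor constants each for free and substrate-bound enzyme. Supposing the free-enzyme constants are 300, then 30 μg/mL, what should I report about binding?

Let's start with what 410 nm measures, which is nitrophenolate accumulated over twenty minutes. Tannins brown at pH 8.2, but denatured-enzyme blanks at each extract concentration should remove most of that colour. We are left measuring lost activity, whatever its cause.

Now let's write the free-enzyme term as 1 + I/300 + I²/9,000. It is tempting to say that the first tannin makes the second bind ten times more tightly. But the singly bound form peaks at only about 14% of the substrate-free enzyme, near 95 μg/mL. With three extract concentrations and seven parameters, we may determine the product of the two constants reasonably well while their individual values trade off widely. Profiling the first constant would show how severe this is.

Even a precise fit leaves a larger problem. What would we see if there were no pair of interacting sites? Tannins are multivalent and readily coat, cross-link and precipitate proteins. Other protein in the lipase preparation can soak up the first additions, and aggregation can then rise steeply with dose. The palmitate ester also sits in micelles or droplets, where tannins can alter enzyme access. These processes can produce upward-curving inhibition, which our equation can only express as a weak first step and a tighter second one. At tens to hundreds of μg/mL of tannin extract, they could plausibly explain all the curvature, and the blanks would not reveal them.

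We should therefore report inhibition that steepens with extract concentration, giving 300 and 30 μg/mL only as apparent fit parameters, with their intervals and product. They do not establish two sites, positive cooperativity or molecular affinities for this mixture. To investigate the cause, we would add extract concentrations, vary the enzyme concentration, and spin enzyme–extract mixtures to see whether lipase leaves solution. A cooperativity claim would need direct binding measurements with purified components.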